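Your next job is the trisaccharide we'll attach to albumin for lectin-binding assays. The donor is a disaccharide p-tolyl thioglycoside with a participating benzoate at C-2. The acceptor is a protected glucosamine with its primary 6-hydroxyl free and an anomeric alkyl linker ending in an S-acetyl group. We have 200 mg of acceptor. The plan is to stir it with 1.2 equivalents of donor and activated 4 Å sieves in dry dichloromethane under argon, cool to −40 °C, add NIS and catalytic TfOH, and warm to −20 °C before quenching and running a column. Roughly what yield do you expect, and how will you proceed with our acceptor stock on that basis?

The coupling itself is favorable. A primary hydroxyl is a good acceptor, the C-2 benzoate should direct 1,2-trans linkage, and sieves under argon limit donor hydrolysis. Orthoester formation is possible in the cold, although TfOH usually rearranges it to the glycoside. From general expectations for such couplings, 65–80% would be a reasonable estimate, provided the rest of the acceptor is inert.

That assumption is uncertain because NIS/TfOH activates sulfur, and the acceptor contains sulfur too. A thioester is much less nucleophilic than a thioether, which favors selective activation of the donor. However, the benzoate deactivates this donor, and NIS is normally used in excess, leaving electrophilic iodine available as the mixture warms. Attack on the thioacetate could cleave it to a sulfenyl species and then give disulfide or further oxidized products, consuming promoter and possibly acetylating the free hydroxyl. How strongly this competes at −20 °C is a guess for this particular pair.

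Routine monitoring would not settle the matter. TLC registers the loss of acceptor and the appearance of a new charring spot, which could equally represent the desired trisaccharide, acetylated acceptor or a product with a damaged linker. Even the expected anomeric signals would not show that the sulfur survived. A disulfide could be reduced later, but higher oxidation would destroy the handle needed for albumin attachment. A trial costs about 5% of the stock, whereas a failed full run could cost all of it.

The 65–80% estimate is therefore conditional, with a credible risk of a much lower usable yield. The first reaction should use about 10 mg of acceptor under the stated conditions, with a cold base and thiosulfate quench. Mass spectrometry and proton NMR should confirm the glycoside and its intact S-acetyl group, whose singlet near 2.3 ppm must be distinguished from residual tolyl methyl. The remaining 190 mg should be committed only if that product is obtained in good yield.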